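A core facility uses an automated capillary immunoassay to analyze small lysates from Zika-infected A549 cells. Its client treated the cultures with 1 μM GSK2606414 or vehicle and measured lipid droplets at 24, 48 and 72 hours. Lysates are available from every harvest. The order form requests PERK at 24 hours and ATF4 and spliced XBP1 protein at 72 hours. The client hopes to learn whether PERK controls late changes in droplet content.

**What should be added to the order?** Measure PERK, phospho-IRE1α and total IRE1α at every harvest, comparing IRE1α's phospho-to-total peak area ratio between drug and vehicle. Limited evidence predicts a partial drop at 48 and 72 hours, but none at 24.

**Why are the requested late markers insufficient?** ATF4 and spliced XBP1 fade even without drug, while their sensors remain phosphorylated.

**Would less drug restore selectivity?** Do not count on it. Titrate while reading both sensors, and if they fall together, report both and test the droplet phenotype by depleting PERK.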